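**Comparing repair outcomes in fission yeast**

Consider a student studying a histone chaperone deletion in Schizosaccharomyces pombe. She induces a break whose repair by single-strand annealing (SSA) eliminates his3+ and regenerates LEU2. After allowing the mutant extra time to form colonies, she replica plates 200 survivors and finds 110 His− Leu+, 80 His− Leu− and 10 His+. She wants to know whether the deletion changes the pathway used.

Her plates suggest 55% SSA, yet the true share could reach 95%, because rebuilt LEU2 does not guarantee growth, even with extra incubation. She should recover at least 10–20 double negatives per strain from nonselective plates and sequence their junctions. If a fraction f carries the SSA product, the mutant's share is (110 + 80f)/200 before background correction. Only an end-joining junction demonstrates end joining. Time courses of product and cutting by qPCR then test for delayed SSA. Evidence on this misclassification is sparse, so f must be measured.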